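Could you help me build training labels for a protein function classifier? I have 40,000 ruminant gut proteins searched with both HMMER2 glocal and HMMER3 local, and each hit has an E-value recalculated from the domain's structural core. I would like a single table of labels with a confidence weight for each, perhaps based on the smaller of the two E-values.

Taking the minimum would reward HMMER3's false hits, which tend to look stronger after core rescoring. Calibrate before weighting.

First, search and rescore structurally classified sequences. Separately for each program, define FPR(t) as the proportion of its reported wrong-superfamily hits with core E ≤ t.

Next, pair your same-model hits overlapping by at least 90%, then apply cutoffs giving equal FPR. Tentatively expect HMMER3's to be 100 to 1,000 times stricter, and check on independent superfamilies.

Finally, weight each label by averaging (1 − FPR) × model coverage across both programs, scoring absent hits as zero.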